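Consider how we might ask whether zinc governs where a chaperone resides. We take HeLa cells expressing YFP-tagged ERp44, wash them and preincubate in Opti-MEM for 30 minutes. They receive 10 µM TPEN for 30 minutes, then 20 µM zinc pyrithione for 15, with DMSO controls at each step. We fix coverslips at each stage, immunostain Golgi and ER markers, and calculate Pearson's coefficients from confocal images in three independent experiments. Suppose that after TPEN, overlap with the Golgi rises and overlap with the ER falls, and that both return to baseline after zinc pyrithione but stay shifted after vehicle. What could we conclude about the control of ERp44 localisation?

We would read this as zinc controlling where ERp44 resides, since removing the metal shifts the protein towards the Golgi and supplying it sends the protein back. TPEN also binds copper, however, and copper is delivered to the secretory pathway, so we should ask whether we have blamed the wrong metal.

For copper loss to explain the result, adding zinc pyrithione would have to restore copper within 15 minutes. TPEN holds copper(II) several orders of magnitude more tightly than zinc, so a twofold excess of zinc would release very little of it. Pyrithione can carry copper too, but we supply it loaded with zinc, in medium containing only traces of copper. Meanwhile, the persistent shift after vehicle tells us that the cells do not simply recover with time. The rescue therefore points to zinc.

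We can conclude that available zinc rapidly and reversibly regulates the distribution of YFP-tagged ERp44. It accumulates in the Golgi when zinc is scarce and returns when zinc is restored, consistent with zinc promoting its retrieval to the ER.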